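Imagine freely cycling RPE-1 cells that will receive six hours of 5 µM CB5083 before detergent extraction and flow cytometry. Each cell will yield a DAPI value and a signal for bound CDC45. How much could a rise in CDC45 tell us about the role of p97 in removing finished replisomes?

Start with how a histogram fills. The count in each DNA bin changes only when arrivals and departures differ. If both slow together, the count holds steady, so an unchanged shape cannot establish speed. General slowing may be why this treatment leaves human DNA profiles looking normal even though it lowers synthesis and strongly delays S phase.

CDC45 marks unfinished forks as well as terminated helicases awaiting removal. Stalled forks therefore probably add to its rise, and interpreting it requires a speed.

Speed is distance over time for an identifiable group. Create that group with 10 µM EdU for 30 minutes, then wash and add drug or vehicle. Sample at zero, six and roughly eight hours.

One complete replication spans the gap between the DNA peaks. For labeled cells that have not divided, it follows that

position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).

Subtracting the starting position gives distance. Controls will complete S phase while treated cells lag in its early to middle part. Report both distances with the CDC45 values, and do not assign the whole rise to failed removal.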